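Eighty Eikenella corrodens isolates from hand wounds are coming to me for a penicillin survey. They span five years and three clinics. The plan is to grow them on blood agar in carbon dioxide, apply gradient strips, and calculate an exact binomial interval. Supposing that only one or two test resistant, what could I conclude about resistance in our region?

The interval would look reassuring, but every observation behind it would come from one indirect method. An interval describes the luck of sampling. If the method shifts readings consistently, more observations just tighten the interval around the wrong value.

Do I have grounds to expect a shift? In fastidious anaerobes and anaerobically grown Capnocytophaga, penicillin strips tend to read below agar dilution and can miss much of the resistance. Eikenella is also a slow, demanding mouth organism, but slow growth is only an unproven explanation, so the resemblance gives me a suspicion and no more. If it holds, I'd be declaring resistance rare on the strength of false negatives.

I could conclude only that few isolates were resistant by strip, and that the true frequency might be higher. To say more, I must confirm the susceptible ones. I'll retest them by a reference dilution method suited to Eikenella, with control strains and the same breakpoint. Then I'll see whether the strip MICs run lower and whether any isolates change category. Only if the reference rate is also low will I write that resistance is uncommon.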